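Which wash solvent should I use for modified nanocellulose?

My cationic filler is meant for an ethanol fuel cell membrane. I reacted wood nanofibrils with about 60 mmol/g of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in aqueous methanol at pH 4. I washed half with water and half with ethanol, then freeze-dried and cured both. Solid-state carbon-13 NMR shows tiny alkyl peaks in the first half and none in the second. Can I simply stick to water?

Best answer: Water washing would leave you with only traces of silane, and you need a substantial amount that stays put in ethanol. Move the reaction to pH 8.

The familiar acidic recipe depends on the silane still being there when you cure. You wash first, and slow condensation at pH 4 probably leaves it free to escape in either solvent.

Keep your dose for now. Give the silane two hours in water adjusted to pH 8 with dilute sodium hydroxide. Add the fibrils dispersed in methanol, aiming for about two parts water to one part methanol, and check the pH again. Leave it stirring for a full day without heat. Follow with centrifugation, thorough water washes, freeze-drying, and one to three hours at 110–150 °C, starting gently.

Then challenge a sample with ethanol. You want clear signals at 12–33 ppm and a positive zeta potential, with untreated fibrils as your reference. That demonstrates retention, though it does not prove grafting. Get electron micrographs before casting, since this route also makes particles around 10 µm across.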